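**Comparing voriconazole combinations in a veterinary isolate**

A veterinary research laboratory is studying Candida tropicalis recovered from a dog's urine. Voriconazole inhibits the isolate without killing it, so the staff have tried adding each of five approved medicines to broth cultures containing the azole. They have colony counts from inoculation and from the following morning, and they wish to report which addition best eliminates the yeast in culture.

An overnight count shows how killing begins. Under an azole, survivors may grow slowly for days, and two additions that look equal on the first morning can finish orders of magnitude apart. This can happen with fluconazole partners in C. albicans, but the evidence is narrow and its relevance to this isolate must be checked.

First read the MIC of voriconazole alone at 24 and 72 h. A rise of more than twofold indicates tolerance. Without that shift, a search for partners that abolish tolerance may be uninformative.

Next, follow replicate cultures from about 10⁵ CFU/ml for three days, including untreated and single-drug controls. Wash and plate samples daily on drug-free agar. Spread 100 µl undiluted to detect 10 CFU/ml, and keep enough dilutions to count a recovered population.

Order the additions by the starting log₁₀ count minus the 72 h log₁₀ count, taking three logs as fungicidal. Report overnight killing separately, along with any rise from the lowest count. Additions that yield no colonies share first place, although they have not been shown to sterilise the culture.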